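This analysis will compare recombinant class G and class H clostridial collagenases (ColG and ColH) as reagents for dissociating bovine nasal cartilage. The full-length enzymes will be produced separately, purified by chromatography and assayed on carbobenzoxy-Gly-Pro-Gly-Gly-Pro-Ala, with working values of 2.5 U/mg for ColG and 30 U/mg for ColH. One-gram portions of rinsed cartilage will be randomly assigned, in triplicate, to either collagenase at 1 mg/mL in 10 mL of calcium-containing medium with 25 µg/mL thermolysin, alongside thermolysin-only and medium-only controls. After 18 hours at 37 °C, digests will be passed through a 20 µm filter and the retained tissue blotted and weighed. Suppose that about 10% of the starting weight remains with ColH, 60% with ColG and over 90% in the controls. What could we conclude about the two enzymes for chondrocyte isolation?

Cartilage holds its cells in a network of type II collagen packed with proteoglycan. Collagenase cuts the triple helix, while thermolysin helps clear other proteins and unwound fragments. Retained weight therefore measures how much matrix survives the combined attack. With over 90% remaining in both controls, the larger losses can be attributed to adding collagenase.

Each digest contains 10 mg of enzyme, giving 300 peptide units of ColH but only 25 of ColG, which might look like unequal dosing. However, ColH characteristically cleaves short synthetic peptides much faster than ColG does, and these units do not measure activity on native collagen. The enzymes are similar in size, so equal masses give roughly equal molar doses and a fair comparison of the reagents. Matching peptide units would require twelve times as much ColG without equalising collagen-cleaving activity.

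Provided the triplicates agree, we will conclude that the ColH preparation dissociates bovine nasal cartilage substantially better at this dose with thermolysin, removing about 90% of the weight against 40% for ColG in 18 hours. These are single endpoints, so their ratio will not be reported as a ratio of rates.

ColH would be the enzyme to take forward for chondrocyte isolation. Because weighing measures tissue breakdown, any figure for viable cells per gram will come from counting and viability staining of the filtrates.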